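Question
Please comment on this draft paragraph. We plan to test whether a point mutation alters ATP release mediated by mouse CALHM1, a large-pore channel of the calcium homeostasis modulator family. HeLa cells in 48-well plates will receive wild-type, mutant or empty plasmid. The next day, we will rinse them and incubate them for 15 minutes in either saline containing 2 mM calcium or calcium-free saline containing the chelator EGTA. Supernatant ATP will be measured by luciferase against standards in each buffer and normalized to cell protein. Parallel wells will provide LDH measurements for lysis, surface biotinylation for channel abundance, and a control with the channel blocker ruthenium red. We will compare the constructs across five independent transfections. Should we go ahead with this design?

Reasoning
The design depends on whether a difference in supernatant ATP can be attributed to the channel. CALHM1 is known to open when extracellular calcium is lowered, so the stimulus is appropriate. Calcium removal can also open endogenous pathways, and rinsing can release ATP mechanically. Both effects, however, will appear in the empty-plasmid wells handled in the same buffers. Ruthenium red is not selective, but alongside that comparison it provides reasonable supporting evidence.

Cell damage is a more serious candidate, because overexpressing a large pore can be toxic, EGTA loosens adhesion, and a few ruptured cells release considerable ATP. The exposure lasts only 15 minutes, though, and parallel LDH measurements address whether lysis differs among constructs. Protein normalization accounts for differences in the amount of cell material, while the 2 mM calcium condition should reveal a mutant that leaks at rest.

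The readout could mislead if calcium or EGTA changed luciferase activity, creating an apparent response to the buffer itself. Standards prepared in each buffer remove that objection. Extracellular enzymes may degrade some ATP during incubation, but all constructs share the same cells and timing, and there is no particular reason to expect a channel point mutation to change degradation.

A mutant could also release less ATP merely because less channel reaches the membrane. Surface biotinylation addresses this directly and helps separate altered abundance from altered function. The assay will not distinguish gating from ATP permeability, but the stated question is only whether release changes, so electrophysiology is unnecessary. Finally, variation in transfection could imitate a construct effect in a single experiment. Five independent transfections provide proper replication and a reasonable chance of detecting a substantial difference, although a subtle one could remain unresolved.

None of these objections exposes a gap likely to change the conclusion. Confidence in the design is high, and the experiment should go ahead as written.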